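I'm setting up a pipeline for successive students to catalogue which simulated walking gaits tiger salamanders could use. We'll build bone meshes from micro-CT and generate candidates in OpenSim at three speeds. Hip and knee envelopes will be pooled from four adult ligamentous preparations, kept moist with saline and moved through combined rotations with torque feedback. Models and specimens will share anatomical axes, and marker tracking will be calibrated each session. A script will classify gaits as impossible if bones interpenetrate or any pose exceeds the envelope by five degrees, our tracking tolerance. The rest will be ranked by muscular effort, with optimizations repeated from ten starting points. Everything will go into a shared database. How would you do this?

Picture the knee during one step. It takes weight, muscles pull across it, and thick cartilage caps compress and slide. We need to ask whether our two rejection rules describe that joint, because later students are unlikely to revisit anything labelled impossible.

Several worries are already covered. Saline limits stiffening from drying, combined rotations capture the coupling between axes, and shared axes and calibration keep poses comparable. Ten starting points reduce the risk of poor optima, although they cannot rescue a gait we have already rejected.

The envelope is less secure. Removing muscle usually frees a joint, so we might expect our preparations to give a generous boundary. However, they show only where a dead joint went under our chosen torques and along the paths we explored. A living joint under compression and muscular shear may seat differently and reach other poses, as may a fifth animal. Our five degrees covers tracking error, leaving nothing for these differences. Since a single pose condemns the whole gait, a small gap near push-off could eliminate ordinary walking.

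The collision rule has a related weakness. Unstained micro-CT largely misses the cartilage that forms salamander joint surfaces. If we close that apparent gap, or rotate about a fixed centre fitted to the mineralized ends, bones may collide where the real joint would glide. Keeping the intact specimen's spacing largely avoids this, and real strides would expose any remaining error.

I would build the pipeline with two changes. First, we should record live tiger salamanders at the three speeds, ideally with biplanar X-ray, and pass their strides through both filters, revising the geometry or margins if they fail. Second, we should replace "impossible" with "outside the tested limits" and retain those gaits with the reason and size of each violation. I am fairly sure false exclusion is a real risk, but cannot say how common it would be.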